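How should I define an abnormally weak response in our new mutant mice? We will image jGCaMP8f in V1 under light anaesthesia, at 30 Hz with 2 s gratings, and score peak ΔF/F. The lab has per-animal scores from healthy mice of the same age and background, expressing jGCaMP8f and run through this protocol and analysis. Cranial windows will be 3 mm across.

People usually worry that anaesthesia dampens responses, but your reference mice share that treatment. You are inheriting a standard, though, and a standard can mislead by importing the typical values of its source. That requires source and target to differ in something the score depends on.

Changing indicator would qualify. For gratings at 30 Hz, jGCaMP8f peaks are only about 0.4 times those of jGCaMP7f, despite better single-spike responses, probably through both missed peaks and reduced build-up. A jGCaMP7f norm would make healthy mice look impaired.

Your reference mice, however, already express jGCaMP8f, with matching stimulus and frame rate. Whatever the indicator and sampling take off the peaks is included in their scores. Set your limits from the spread of those per-animal values in the ordinary way, apply no conversion factor, and compare each mutant directly.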